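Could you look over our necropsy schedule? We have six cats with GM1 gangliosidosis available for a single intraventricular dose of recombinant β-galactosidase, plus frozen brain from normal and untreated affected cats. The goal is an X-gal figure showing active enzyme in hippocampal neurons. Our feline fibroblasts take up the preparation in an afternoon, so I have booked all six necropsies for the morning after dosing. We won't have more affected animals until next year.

Please move that booking, because it could leave you with six false negatives. Fibroblasts are bathed directly in enzyme, whereas neurons must receive it through tissue. Even in a mouse, expect mostly perivascular staining for the first day and hippocampal neuronal staining only at about 48 hours.

1. Start collecting at 48 hours. The evidence for that timing is slim and comes from mice, so treat your first cats as a pilot. Dose two, and collect one at 48 hours and one at 96.

2. Read those slides before dosing the other four, and give them whichever interval shows neurons more clearly. A first-day necropsy is worth a cat only if you need to describe the route or onset of spread.

3. Check what the wait costs. The fraction of internalized activity remaining is 2^(−t/H), where t is elapsed time and H is the intracellular half-life. Using about nine days, the fibroblast value, you keep roughly 86% after two days and 73% after four. Feline neurons may differ, but modest fading is a much smaller risk than collecting before the enzyme arrives.

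4. Stain your banked tissue in the same run. Normal brain shows the neuronal pattern to look for, and untreated affected brain shows background. Give CA3 and the other neuronal layers their own scores, apart from vessels.

5. If the pilot shows blue vessels and blank neurons, lengthen the interval for the next cat. That pattern is not yet a reason to raise the dose or decide that uptake failed.

6. Freeze spare tissue for a Western blot. Lysosomes trim the precursor by about 20 kDa, so a predominantly smaller band supports lysosomal delivery. You will still need the sections to say which cells contain the enzyme.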